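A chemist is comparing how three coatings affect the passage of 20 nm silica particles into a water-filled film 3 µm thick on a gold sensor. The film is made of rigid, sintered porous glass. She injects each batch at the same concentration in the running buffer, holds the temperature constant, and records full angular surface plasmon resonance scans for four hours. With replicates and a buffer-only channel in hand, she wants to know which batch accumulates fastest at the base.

Start from the resonance condition, nₚ sin θ ≈ √[εn²/(ε + n²)], where nₚ is the prism index, ε is the real part of gold's permittivity, and n is the effective index within a few hundred nanometres of the metal. For small changes, this gives Δθ ≈ SΔn, with a positive sensitivity S.

Two contributions make up Δn. Particles displacing water at volume fraction φ add approximately φ(n_particle − n_water), and any change in the film itself adds Δn_film.

In a living biofilm, loosening can make the second contribution negative enough to hide arriving particles for hours. Reflectivity at the dip minimum is then the better early indicator, provided the particles scatter or absorb enough. Here the film is sintered glass, which does not loosen, so Δn_film is effectively zero and Δθ ≈ Sφ(n_particle − n_water).

The ordinary angle analysis therefore applies. She should fit each dip's position, subtract its value at injection, and subtract the buffer channel's shift. Provided the coatings leave the particle indices similar, the steepest rise that holds across replicates identifies the fastest accumulation at the base.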